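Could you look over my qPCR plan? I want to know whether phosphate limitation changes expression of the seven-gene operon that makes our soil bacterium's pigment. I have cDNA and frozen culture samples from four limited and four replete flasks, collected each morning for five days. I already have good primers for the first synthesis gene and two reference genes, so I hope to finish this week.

Order primers for the other six genes too. Operon neighbors can rise, fall or hold steady under one stress, so your first gene, especially if flat, speaks only for itself.

For each gene and day, calculate ΔCq as target Cq minus mean reference Cq. With near-perfect efficiency, log2 fold change is replete ΔCq minus limited ΔCq. Plot seven separate time courses with confidence intervals beside pigment per cell from your frozen samples. Describe an operon-wide response only if they agree. Otherwise, report each gene and say which ones follow the pigment.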